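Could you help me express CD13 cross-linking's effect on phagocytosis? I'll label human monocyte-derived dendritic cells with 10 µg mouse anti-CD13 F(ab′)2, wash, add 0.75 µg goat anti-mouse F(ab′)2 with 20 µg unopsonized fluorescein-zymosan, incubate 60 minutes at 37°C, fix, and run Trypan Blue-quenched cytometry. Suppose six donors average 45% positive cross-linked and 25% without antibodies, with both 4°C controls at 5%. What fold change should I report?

Let's put the four numbers on the board. At 37°C we have 45% and 25% positive, a raw ratio of 1.8. At 4°C, where particles can bind but are barely ingested, both arms give 5%. We treat that as background and subtract it, leaving 40% and 20%.

Before dividing, we should ask whether cross-linking just makes more zymosan stick to the outside. Incomplete quenching would have to contribute an extra 20 percentage points to explain the difference. Binding can be weaker in the cold, so those controls are imperfect, but their low, identical values give no hint of antibody-driven sticking. The F(ab′)2 fragments also lack the Fc region needed for conventional opsonization.

Next we look at the order of the steps. Fixation can let Trypan Blue into cells, where it could dim ingested particles too. To distort our ratio much, it would have to push many zymosan-containing cells below the gate, and do so unevenly between arms. Each particle carries a lot of fluorescein, both arms are processed alike, and both remain well above their cold controls, so plenty of signal evidently survives. Some dimming is plausible, but it matters more for fluorescence intensity than for a positive-or-negative count. Quenching one aliquot before fixation would show its size.

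So we report a 2.0-fold increase in the background-corrected percentage of phagocytosing cells, from (45 − 5)/(25 − 5), relative to cells without antibodies. We show the raw percentages alongside it and note the increase of 20 percentage points. For the final figure, we calculate that ratio within each donor and give the geometric mean with its confidence interval, which may differ slightly from 2.0. This describes how many cells take up zymosan in 60 minutes, rather than how many particles each ingests.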